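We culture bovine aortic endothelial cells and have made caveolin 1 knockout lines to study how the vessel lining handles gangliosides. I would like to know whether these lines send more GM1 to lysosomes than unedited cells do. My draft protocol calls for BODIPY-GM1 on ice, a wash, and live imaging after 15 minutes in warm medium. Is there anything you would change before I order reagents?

Yes, make prolonged exposure your main test. Supply 5 µM albumin-complexed BODIPY-GM1 throughout 3 hours at 37 °C, wash, and chase for 1 hour. Add 20 nM LysoTracker Deep Red near the end, then measure lysosomal over whole-cell BODIPY intensity. Caveolae internalize slowly, so a brief pulse can look normal despite a defect that emerges under sustained excess. Keep your draft as the control in which genotypes should agree. These conditions come from mouse fibroblasts, and findings elsewhere are mixed, so check your endothelium by varying dose and duration independently.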